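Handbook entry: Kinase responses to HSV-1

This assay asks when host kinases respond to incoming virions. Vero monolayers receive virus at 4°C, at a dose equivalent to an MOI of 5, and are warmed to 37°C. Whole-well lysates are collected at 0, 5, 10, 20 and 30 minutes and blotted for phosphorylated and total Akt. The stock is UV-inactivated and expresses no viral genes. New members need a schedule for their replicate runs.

Bulk HSV-1 time courses usually mix stages because cells begin viral gene expression at different times, apparently owing largely to events after nuclear entry. When the readout depends on that expression, holding cold-bound cells at 39°C, with an MOI near 20, can tighten timing where stricter entry control does little. This stock expresses nothing, however, and the assay follows responses to attachment and entry. That source of variation is absent, so use the ordinary procedure.

1. Bind the usual dose for one hour at 4°C, rocking every 15 minutes. Cold allows attachment while holding back penetration, which aligns the event being studied.
2. Rinse once with cold PBS, so that free particles cannot attach later.
3. Warm promptly to 37°C and count from that moment. Extra heat would add stress with no expression onset to sharpen.
4. Lyse on schedule with phosphatase inhibitors, which preserve the signal.
5. Process a mock beside every sample, because chilling and rewarming can themselves alter signaling. Compare their ratios of phosphorylated to total Akt to locate the response.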